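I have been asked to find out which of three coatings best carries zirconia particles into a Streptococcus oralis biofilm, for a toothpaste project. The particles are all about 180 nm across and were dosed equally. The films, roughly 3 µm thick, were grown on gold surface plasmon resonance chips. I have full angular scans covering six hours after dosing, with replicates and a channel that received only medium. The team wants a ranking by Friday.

I need the depth of each dip. Loosening biofilm can pull the angle down for around eight hours whether particles enter or not, whereas particles scattering near the gold make the dip shallower. I will fit the minimum reflectivity R without rescaling scans, calculate ΔR = R(t) − R(dosing), subtract the medium channel's change, and rank by sustained rises beyond replicate scatter. The waveguide feature may vanish, so I cannot depend on it. Evidence for this readout is narrow, and restructuring also raises R, so I will request confocal depth images.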